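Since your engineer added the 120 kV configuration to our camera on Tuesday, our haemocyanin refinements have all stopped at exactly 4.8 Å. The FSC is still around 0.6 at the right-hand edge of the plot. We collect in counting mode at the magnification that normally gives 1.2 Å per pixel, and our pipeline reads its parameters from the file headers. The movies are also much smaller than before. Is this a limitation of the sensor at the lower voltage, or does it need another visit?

This is almost certainly a setting: the new configuration appears to be saving movies with 2 by 2 binning. That turns 1.2 Å pixels into 2.4 Å pixels, giving a Nyquist limit of exactly 4.8 Å and much smaller files. An FSC of 0.6 at the edge means you still have good signal there, so the sensor isn't the limit, and you shouldn't need a visit.

To confirm, compare headers from before and after Tuesday, for example with IMOD's header command. The new movies should show 2.4 Å and half as many pixels along each side. Set binning to 1 in both the 120 kV camera configuration and your acquisition preset, take a matching gain reference, and check that a test movie has full dimensions and reads 1.2 Å. If the setting is locked, or the dimensions haven't changed, send us both headers so we can check the configuration and magnification calibration remotely.

Movies saved binned can't regain the lost detail, and editing their headers would only put the map on the wrong scale. If unbinned frames or event files were also kept, reprocess those. Otherwise, you'll need to collect again for higher resolution, using your current map as the starting reference. Import the new movies separately so the pipeline doesn't carry over the 2.4 Å value.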